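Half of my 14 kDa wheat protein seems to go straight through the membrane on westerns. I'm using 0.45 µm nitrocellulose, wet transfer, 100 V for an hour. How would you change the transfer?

Switch to a 0.2 µm membrane and cut the transfer to about 30 minutes at 100 V, keeping the tank cold. PVDF retains small proteins best (wet it in methanol first), though 0.2 µm nitrocellulose is usually fine.

- Use fresh Tris-glycine buffer with 20% methanol and no SDS, since SDS weakens binding.
- Soak the gel in that buffer for 10 minutes beforehand to remove excess SDS.
- Let the membrane dry before blocking to reduce losses during washes, and rewet PVDF in methanol.

On the first run, put a second membrane behind the first, stain both with Ponceau, and stain the gel with Coomassie. If protein reaches the second sheet, drop to 70 V. If much remains in the gel, add 10 to 15 minutes.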